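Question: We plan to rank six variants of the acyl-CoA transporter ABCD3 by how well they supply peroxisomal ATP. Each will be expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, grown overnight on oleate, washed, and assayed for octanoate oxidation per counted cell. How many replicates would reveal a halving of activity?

Best answer: Unequal growth is the usual worry, but your cell counts take care of differences in density. I'm more concerned that you're feeding the protein one substrate before testing it on another. Two users of a limited resource can squeeze each other out. In reconstituted DNA repair, adding a mismatch sensor nearly silences a polymerase's background activity, possibly because both need the same clamp protein.

Your contested resource is ABCD3. Oleoyl-CoA made from oleate apparently keeps ATP off it, so even washed wild-type ABCD3 cells resemble empty vector. You would be buying replicates to detect half of almost nothing.

Grow the main cultures overnight on 2% ethanol, without fatty acids or Tween 80. They will still oxidise enough octanoate to measure. Pilot wild-type ABCD3 against empty vector in that medium, then calculate your replicate number from the scatter between cultures and half the gap between the means.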